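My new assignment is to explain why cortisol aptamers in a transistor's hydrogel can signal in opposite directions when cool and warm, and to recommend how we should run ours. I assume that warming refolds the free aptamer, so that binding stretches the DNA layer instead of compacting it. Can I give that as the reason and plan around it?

I should separate the behavior from my picture of it. In buffer, the reversal is real, its pattern varies with sequence, and an aptamer can pass through a silent range while still binding in solution. Output moves opposite to the gel's capacitance.

None of that demonstrates refolding. My picture would account neatly for the silent range, but so might a competing response from the gel or anchor that grows with warming. I'll present folding as a hypothesis, and I won't choose an operating temperature from a predicted structure.

Fortunately, I can plan without settling this. On one device in our medium, I'll run triplicate blanks, mid-range doses and near-saturating doses at the calibration temperature and at our lowest, usual and highest working temperatures, with a nonbinding strand at each. Blanks alone would look reassuring even if the response flipped. If the specific response keeps its sign and size at both doses, I'll recommend one curve. If not, I'll start by testing our present aptamer held and calibrated where it responds clearly.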